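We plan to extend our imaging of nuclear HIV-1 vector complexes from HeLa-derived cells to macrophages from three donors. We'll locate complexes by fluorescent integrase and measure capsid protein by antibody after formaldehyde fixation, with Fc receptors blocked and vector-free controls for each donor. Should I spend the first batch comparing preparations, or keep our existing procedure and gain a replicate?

Nonspecific antibody binding is the usual fear with macrophages, but your blocking and controls address that. My concern is that you're judging amount through a surface that must be exposed. Anything packed around it makes the target read low. Lipid-anchored proteins, for instance, can seem unanchored in a detergent separation when they aggregate, probably because the lipid gets buried.

In nuclei, the host protein CPSF6 covers capsids. Macrophages can show some staining while more capsid protein stays hidden, so you could report partial uncoating that never occurred.

Compare preparations first, because unmasking doesn't transfer reliably. HeLa-derived cells need either the CPSF6 competitor PF74 or methanol, whereas SupT1 and activated primary CD4+ T cells need both. Try neither, each and both, using 15 µM PF74 for 1 hour before fixation and ice-cold methanol for 10 minutes afterwards. Check that the marker survives, choose the shortest effective pulse, and compare nuclear spot counts with DMSO controls in case spots vanish. PF74 can also open and relocate capsids, so assess position, integrity and DNA exposure without it.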